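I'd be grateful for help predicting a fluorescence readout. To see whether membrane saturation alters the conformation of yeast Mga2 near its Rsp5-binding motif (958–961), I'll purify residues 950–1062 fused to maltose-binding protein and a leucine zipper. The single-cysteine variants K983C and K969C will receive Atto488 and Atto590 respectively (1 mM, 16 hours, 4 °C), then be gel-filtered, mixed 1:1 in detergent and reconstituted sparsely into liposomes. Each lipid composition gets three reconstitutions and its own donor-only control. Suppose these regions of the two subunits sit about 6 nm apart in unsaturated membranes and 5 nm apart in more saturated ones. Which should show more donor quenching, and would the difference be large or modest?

Let's follow one subunit. It first spends a cold night acquiring a dye where it once had a lysine. Could that spoil its behaviour? Losing a ubiquitin acceptor at 983 hardly matters in an assay with no ubiquitylation, and 969 lies eight residues beyond the motif, with no Rsp5 present to obstruct. Both sites are far along the chain from the membrane helix that senses lipids. To erase the response, the labels would have to uncouple that helix from this region, which is unlikely for replacements of probably exposed lysines.

After gel filtration, our subunit meets the other batch while still zipped to a partner of its own colour. It needs to swap now, because sparse reconstitution will leave it few neighbours. Gcn4-type zippers generally exchange over seconds to minutes at room temperature, so a short incubation in detergent should suffice. Incomplete exchange would shrink both signals without reversing their order. Once in a liposome, the zipper keeps the pair together while the helices respond to the lipids, and the low density limits transfer between separate dimers.

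Now we excite the donor. With a Förster radius of roughly 5.9 nm and the sixth-power distance dependence, we get about 47% transfer at 6 nm and 73% at 5 nm. However, random 1:1 pairing gives only half our donors an acceptor partner. The quenching we observe is therefore roughly 24% and 36%, and incomplete labelling or flexible linkers would narrow that gap somewhat.

We should see more donor quenching in the more saturated membranes, with a modest but measurable difference. Relative to each donor-only control, matched for donor amount, we expect emission of roughly 0.76 in unsaturated and 0.64 in saturated liposomes. That is about 12 percentage points more quenching, or a donor about 15% dimmer, accompanied by stronger acceptor emission.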